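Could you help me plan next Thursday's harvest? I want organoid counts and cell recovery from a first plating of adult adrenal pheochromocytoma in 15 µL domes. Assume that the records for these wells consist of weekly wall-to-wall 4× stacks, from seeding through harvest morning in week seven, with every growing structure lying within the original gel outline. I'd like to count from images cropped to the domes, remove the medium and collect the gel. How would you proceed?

Go ahead with the cropped images and the gel harvest. Dome-only work loses material when organoids develop outside the matrix, as is expected in first platings of adult human pheochromocytoma. Your stacks cover the full width of these very wells for the entire culture period, and they place all the growth within the gel. For this donor and passage, the dome holds everything you want to measure.

Count through the depth of each dome with a single size cutoff, leaving out aggregates that were there at seeding. If there are dense clusters, list them separately from the organoids.

On Thursday, take off the medium, dissolve the domes and collect their contents, including any clusters. Dissociate with Accutase, and add collagenase if the material resists. Pool the cells and make a viable count, dividing by the number of domes harvested to get recovery per dome.

To continue the culture, add Y-27632 and replate in domes with 40% conditioned and 60% fresh medium. Report your dome counts and recovery as the results for this plating.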